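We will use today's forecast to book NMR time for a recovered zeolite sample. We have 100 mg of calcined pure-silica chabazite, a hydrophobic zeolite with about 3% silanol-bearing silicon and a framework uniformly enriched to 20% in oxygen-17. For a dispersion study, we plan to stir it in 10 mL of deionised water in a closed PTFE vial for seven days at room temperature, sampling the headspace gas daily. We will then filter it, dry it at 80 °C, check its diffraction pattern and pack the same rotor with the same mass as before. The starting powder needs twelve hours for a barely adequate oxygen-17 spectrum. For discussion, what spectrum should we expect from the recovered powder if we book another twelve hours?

Using the same rotor and mass should give the same signal only if the powder keeps both its structure and its isotope content. Structural loss looks unlikely, because pure-silica chabazite is stable in cool, nearly neutral water. Even at amorphous silica's solubility, roughly 100 mg per litre, we would dissolve only about 1 mg. Retained water could dilute the weighed sample or alter relaxation, but drying a hydrophobic solid at 80 °C should keep that modest. Daily headspace sampling removes negligible material.

The isotope content is less secure, since the recovered powder will have spent a week in ordinary water. Our 100 mg of silica contains 3.3 millimoles of oxygen, whereas 10 mL of water contains 555 millimoles at just 0.04% oxygen-17. Complete exchange would bring the framework from 20% to about 0.16%, a loss of more than a hundredfold. Closing the vial offers no protection, because the sink is inside it.

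The question is therefore the rate. Zeolite framework oxygen can exchange with liquid water at room temperature through reversible opening of bonds, without loss of crystallinity. Hydrophobicity and the absence of aluminium should slow this, but 3% silanol-bearing silicon is about one defect site per 36-silicon cell, giving water places to bind and react throughout the crystals. Exchange need not stop at the silanols, because breaking and reforming neighbouring bridges can carry it into the framework. Diffraction would look unchanged either way. We also have no margin, since acquisition time rises with the inverse square of signal. Losing 30% of the label would require about 24 hours, and losing half would require 48.

Our forecast should be a weaker Si–O–Si signal in much the same position, possibly lost in the noise, despite an intact diffraction pattern. I think an inadequate twelve-hour spectrum is more likely than not, though the extent of exchange is uncertain. Before committing that slot, let us measure the remaining enrichment on a few milligrams by isotope mass spectrometry.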